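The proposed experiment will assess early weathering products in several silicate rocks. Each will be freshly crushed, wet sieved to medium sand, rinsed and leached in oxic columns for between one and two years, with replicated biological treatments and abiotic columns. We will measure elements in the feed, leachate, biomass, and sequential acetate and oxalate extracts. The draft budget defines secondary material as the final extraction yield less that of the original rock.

The reference in this budget is freshly crushed rock that has never been leached. Even well rinsed, it can out-yield the weathered grains, especially if it is glassy basalt, making the calculated secondary material negative. One suspicion is that grinding leaves reactive surfaces which leaching wears away. With extracts generally around tenfold larger than leachate and biomass together, even a modest baseline drift can distort the budget.

1. We will extract each rock in triplicate, with reagent blanks, before the run, after its first months and at its close. Declining yields will disqualify a fixed baseline. Level or rising yields will not confirm one, since new products can offset losses.
2. Where yields decline, our first try will be treatment minus abiotic control at matched leaching time, read as a relative effect.
3. We will give leachate plus biomass uptake, less inputs, separately as minimum element release.

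We will replace "secondary material" in the draft with "net change in extractability", reserving claims of new phases for cases supported by grain-surface examination.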